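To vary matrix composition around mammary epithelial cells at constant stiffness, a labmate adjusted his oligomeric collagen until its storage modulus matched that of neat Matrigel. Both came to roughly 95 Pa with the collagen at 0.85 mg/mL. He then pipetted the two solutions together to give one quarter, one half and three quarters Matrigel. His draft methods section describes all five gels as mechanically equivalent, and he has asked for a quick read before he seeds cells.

The match covers only the pure gels. Expect the quarter-Matrigel blend to keep its stiffness, and the half and three-quarter blends to be softer than both ingredients. Their collagen falls to about 0.43 and 0.21 mg/mL, leaving fewer, poorly connected fibrils, and diluted Matrigel is unlikely to make up the loss. This pattern is not established across formulations, so he should run triplicate rheometry on each blend before claiming equivalence. If they soften, he can fix the final collagen concentration with a stronger stock and measure again.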